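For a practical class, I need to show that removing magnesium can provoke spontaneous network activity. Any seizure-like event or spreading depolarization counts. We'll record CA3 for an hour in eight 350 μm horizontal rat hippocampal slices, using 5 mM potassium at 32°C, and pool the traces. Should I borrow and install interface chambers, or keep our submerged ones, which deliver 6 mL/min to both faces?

Changing the apparatus can change which response a stimulus produces, so two chambers aren't automatically interchangeable. In this solution, rat slices can give spreading depolarization at an interface but seldom or never do when submerged, unlike mouse slices with two-sided flow. That would decide the matter if your class had to see that particular event.

But you count either event, and so its absence can't alter the students' conclusion. Rat slices in chambers like yours give seizure-like events about 75% of the time, which should mean around six of your eight. That is ample for showing that the solution provokes activity. Keep the submerged chambers, run the hour as planned, and have the class compare the burst trains with each slice's baseline.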